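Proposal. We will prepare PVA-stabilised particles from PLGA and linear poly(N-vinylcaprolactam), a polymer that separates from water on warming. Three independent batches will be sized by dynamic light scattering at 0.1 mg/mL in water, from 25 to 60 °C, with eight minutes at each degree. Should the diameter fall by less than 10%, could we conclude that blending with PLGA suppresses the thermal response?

Review. The design assigns one size to each temperature, yet the particles have no permanent network to define that size. When components can separate and gather again, the outcome may be decided by how fast conditions change, and then stay fixed. A steady reading during a hold therefore does not establish equilibrium.

The corresponding blends of uncrosslinked PNIPAM behave this way. Gradual warming can take less than a tenth off a diameter that abrupt warming would halve, possibly because abrupt warming starts many more globules. Waiting in water is unlikely to reconcile the two. I cannot say that your polymer does the same, but its chains are also unlinked, and your effective rate is only about 0.1 °C/min. You might blame PLGA for an effect of the programme and abandon a useful material.

Please test whether hot size depends on heating rate before claiming suppression. At the same concentration, take each batch from 25 to 60 °C without stopping, at 10 °C/min or faster. Allow about 30 seconds, collect five readings, and confirm recovery at 25 °C, for three to five cycles. If the suspicion is right, the jumps should give distinctly smaller particles. Retain the staircase for locating the transition, and calculate the reduction from the jumps, stating the achieved rate, medium and time since heating.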